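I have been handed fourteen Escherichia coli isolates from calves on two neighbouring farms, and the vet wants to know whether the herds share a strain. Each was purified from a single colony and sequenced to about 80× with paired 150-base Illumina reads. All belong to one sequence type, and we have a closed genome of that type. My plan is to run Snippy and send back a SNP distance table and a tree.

A rushed table would overstate the distances by counting recombined tracts and mismapped repeats as separate mutations. Our routine workflow handles both, so do I need anything more?

I would if these were nanopore reads called with Clair3's `--haploid_precise`. That caller can label a well-supported SNP heterozygous, and the option then discards it silently. Admitting all heterozygous calls adds more errors than it fixes, so I would pool sites with a second caller and recount them in every isolate.

These are Illumina reads, however, and Snippy calls variants with FreeBayes. Clair3 never touches the data, so there are no calls of that kind to rescue. The usual plan stands.

I will run Snippy against the closed genome with our normal short-read filters, check each isolate's coverage, and build the whole-genome alignment. I will mask repeats that these short reads cannot resolve, remove recombination with Gubbins, and produce the distances and tree. The vet can then read them alongside sampling dates and animal movements.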